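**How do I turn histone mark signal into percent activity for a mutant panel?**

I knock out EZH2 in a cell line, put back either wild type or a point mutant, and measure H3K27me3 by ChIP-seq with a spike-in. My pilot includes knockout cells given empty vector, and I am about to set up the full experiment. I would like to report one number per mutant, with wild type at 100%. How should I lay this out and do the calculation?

**Best answer**

Add a rescue with catalytically dead EZH2 and make that your 0%.

Empty vector looks like the natural blank, but losing EZH2 can raise the protein level of its paralog EZH1, which also makes H3K27me3. Restoring EZH2 lowers EZH1 again, whether or not the restored enzyme works. Empty-vector cells therefore appear to have a compensating background that your rescued mutants lack, and subtracting it understates their activity.

If empty vector sits a fraction f of the way from dead to wild type, true fractional activity a reads as (a − f)/(1 − f). Supposing f were 0.2, a mutant with a fifth of normal activity would score nothing.

1. Choose an active-site substitution away from binding surfaces, such as Y731F, checking your isoform's numbering.
2. Run wild-type, dead, mutant, empty-vector and control-guide arms in parallel in bulk cells.
3. Sort on a linked fluorescent marker for matched, near-endogenous expression. One workable schedule is to deliver guide and rescue together, sort on day 7 and harvest on day 14.
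4. Verify every construct's expression by western blot and PRC2 assembly by co-immunoprecipitation, including the dead one.
5. Blot EZH1 throughout. It should be similar across rescues, and wild-type rescue should resemble control-guide cells.
6. Obtain S, the spike-in-normalized signal over one fixed set of target regions.
7. Within each independent replicate, compute **activity (%) = 100 × (S_mutant − S_dead)/(S_WT − S_dead)**.
8. Report empty vector separately on this scale. Its score divided by 100 is your f, and a positive value is compatible with a successful knockout.

Flag unstable or non-assembling mutants and compare them with empty vector, since persistent EZH1 could mimic partial activity. Also, zero need not mean a broken active site, because lost nucleosome contact can look the same.

The evidence comes from one cell line, and EZH1's role is correlative. If your two baselines coincide, either will do.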